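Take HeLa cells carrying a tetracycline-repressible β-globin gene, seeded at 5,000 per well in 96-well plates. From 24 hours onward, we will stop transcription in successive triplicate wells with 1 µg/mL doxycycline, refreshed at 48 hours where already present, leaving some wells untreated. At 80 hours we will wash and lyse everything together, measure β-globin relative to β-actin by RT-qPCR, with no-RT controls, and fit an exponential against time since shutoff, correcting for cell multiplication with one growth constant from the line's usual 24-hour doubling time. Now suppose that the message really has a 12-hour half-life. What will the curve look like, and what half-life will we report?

After shutoff, β-globin message decays while β-actin increases with cell mass. Decay contributes 0.058 per hour and growth 0.029, so the ratio should halve every 8 hours. The longest chase, 56 hours, leaves about 0.8% of the starting ratio.

The correction requires growth to continue. A well holds roughly 40,000 to 50,000 confluent HeLa cells, and 5,000 cells would reach about 50,000 by 80 hours, or nearer 35,000 with a settling lag. Crowding should therefore affect mainly the final hours, slightly flattening the shortest chases. Even an average doubling time of 30 hours would only raise the reported half-life to about 13 hours. Reporting 24 hours would require no growth throughout the chase.

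Doxycycline could also slow growth in the longest-treated wells. However, 1 µg/mL generally has little effect over two days, and β-actin normalization cancels differences in cell yield, leaving only a small change in dilution rate. With the refresh, the drug also stays far above the concentration needed for repression.

Residual transcription could flatten the tail. A leak of 0.1% would barely register against the remaining 0.8%, whereas 1% would visibly lift the last points. In a well-repressed line this is minor, and any plateau can be fitted as a baseline.

The curve should be close to a single exponential, nearly straight on a semilog plot, with an uncorrected half-life of about 8 hours. Subtracting the growth constant will give a reported half-life of about 12 hours, perhaps slightly longer because of late crowding.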